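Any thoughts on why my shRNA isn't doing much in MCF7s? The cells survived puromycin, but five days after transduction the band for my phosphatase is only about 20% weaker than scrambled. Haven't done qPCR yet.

Most likely the hairpin is just weak. Many are, and surviving puromycin only shows that the cells express the resistance gene. A 20% change is also within western noise, so you may have no knockdown at all. Do the qPCR next, against scrambled and ideally with two primer pairs, because it decides what to change.

If the mRNA is down by less than about 70%, test three or four other hairpins, checking that they target the isoforms MCF7 expresses. Check delivery at the same time. Untransduced cells should all die in your puromycin, typically 1 to 2 µg/ml, though MCF7s can die slowly and hang on in clumps. If they don't, run a kill curve and select at lower density. If selection was clean but few cells survived, try more virus with about 8 µg/ml polybrene, since single copies can give weak knockdown. If the vector is inducible, check the doxycycline.

If the mRNA is well down, the protein may be long lived, so blot again at days 8 to 10. If the band still hasn't moved, suspect the antibody, which may be seeing a related phosphatase or something else of the same size. A knockout lysate is the best test. Include 100%, 50% and 25% loads of scrambled lysate as well, since a saturated blot can hide a good knockdown.

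Watch the growth too. If losing the phosphatase harms the cells, poor expressers take over, and you would do better with an earlier harvest or an inducible hairpin. As a fallback, an siRNA pool read at 72 to 96 hours is quick and works well in MCF7s, and CRISPRi is good for lasting knockdown.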